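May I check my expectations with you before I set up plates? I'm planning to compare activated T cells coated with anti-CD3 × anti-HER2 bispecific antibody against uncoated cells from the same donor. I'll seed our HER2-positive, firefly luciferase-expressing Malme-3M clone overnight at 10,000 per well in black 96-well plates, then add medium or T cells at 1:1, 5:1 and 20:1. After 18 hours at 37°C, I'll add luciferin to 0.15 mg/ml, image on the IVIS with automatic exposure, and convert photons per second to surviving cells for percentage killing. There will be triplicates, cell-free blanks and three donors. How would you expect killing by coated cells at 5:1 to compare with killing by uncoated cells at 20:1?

The comparison turns on whether redirection outweighs a fourfold difference in cell number: 50,000 coated cells against 200,000 uncoated cells per well. Uncoated activated T cells rely on alloreactivity and NK-like recognition, which engage only a minority. Coating lets a much larger fraction recognise HER2, and 18 hours allows serial killing. Even the modest HER2 typical of melanoma is usually sufficient.

The main risk is high background killing at 20:1, particularly if expansion in IL-2 leaves many CD56-positive cells. To reverse the ranking, uncoated cells would need to remove roughly half the targets or more. An occasional donor might manage that, but it is unlikely to be typical. Crowding could also dim the ATP-dependent signal, although 200,000 T cells for 18 hours in a normal well volume should have only a small effect.

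Automatic exposure might seem to compromise comparisons between plates, but photons per second already accounts for exposure settings. With unsaturated images, consistent timing after luciferin and normalisation to each plate's target-only wells, it should not affect the ranking.

Coated cells at 5:1 should therefore kill more than uncoated cells at 20:1, despite being a quarter as numerous. Rough expectations are 40 to 70% killing against 10 to 35%, with the margin varying by donor and narrowest where background activity is high. The plates can be set up as planned.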